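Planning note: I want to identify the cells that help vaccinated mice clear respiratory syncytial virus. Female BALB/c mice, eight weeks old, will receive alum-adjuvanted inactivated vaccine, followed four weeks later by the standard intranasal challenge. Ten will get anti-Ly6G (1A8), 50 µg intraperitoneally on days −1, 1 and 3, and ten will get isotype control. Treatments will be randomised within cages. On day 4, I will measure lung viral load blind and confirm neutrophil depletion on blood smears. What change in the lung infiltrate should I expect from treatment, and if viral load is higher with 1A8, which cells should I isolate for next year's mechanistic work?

Your vaccine largely determines what the antibody will encounter. Alum-adjuvanted inactivated RSV primes a Th2 response in BALB/c mice, so challenge should recruit many eosinophils alongside neutrophils and CD4 T cells. That infiltrate will still be developing on day 4.

Once injected, 1A8 will coat circulating neutrophils and promote their removal. Your dose is modest and the marrow will release replacements, but repeated dosing over five days should give a substantial reduction, and smears will reveal a gross failure without being fooled by epitope masking. The course is too short for anti-rat antibodies to matter much. Isotype treatment, randomisation within cages and blinding deal with the handling and measurement biases.

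The antibody will also reach other cells bearing Ly6G. It spares the Ly6C-positive monocytes and T cells hit by anti-Gr-1, but its reputation for neutrophil specificity rests heavily on resting mice. As I recall, a subset of eosinophils expresses Ly6G in Th2-inflamed mouse lung. I am unsure how efficiently your dose would remove them, but your vaccine creates just that setting, and eosinophils can contribute to RSV clearance. A higher viral load could therefore reflect loss of neutrophils, eosinophils or both, and neutrophil-poor blood smears would look the same in each case. Sorting on Ly6G next year could carry the same mixture forward.

Expect fewer lung neutrophils, then, and possibly fewer eosinophils. The risk of crediting the wrong cell is real enough that I would reserve a lobe from each mouse on day 4 for absolute counts by flow cytometry, identifying eosinophils as Siglec-F-positive, CD11c-low cells and neutrophils without relying on surface Ly6G. In the isotype group, also stain for Ly6G on the eosinophils. If only neutrophils fall, isolate Siglec-F-negative neutrophils. If eosinophils fall too, isolate the two populations separately and treat both as candidates, because this experiment will not have distinguished them.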